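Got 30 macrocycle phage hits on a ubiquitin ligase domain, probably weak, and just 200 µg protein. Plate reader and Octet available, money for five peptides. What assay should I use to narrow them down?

I'd use phage ELISA, followed by competition with soluble domain. It needs no synthetic peptide, and multivalent display helps reveal weak binders.

- Sequence the clones to count and remove duplicates, then normalize titers and cyclize as you did during selection.
- Screen in duplicate with 100 ng of target per well, alongside blocker alone and an unrelated protein with the same tag. Keep washes brief to retain weak binders. This uses about 6 µg.
- Titrate the best ten and choose a phage dilution below saturation. Preincubate with 0, 1 and 10 µM domain, then capture for 15 minutes. Single 30 µL wells use about 65 µg in total for a 20 kDa domain.

Order five from different sequence families, favoring specificity and competition over raw signal, which also reflects display level. If nothing competes, they may just be very weak, so choose on specificity and enrichment.

If you plan affinity maturation, also keep as phage any clone that enriched early and became dominant, even with a blank ELISA. It may bind too weakly to detect yet make a good parent. It could also just grow fast, so check that panning recovers more with target than without.

Save the Octet for the peptides, since phage avidity prevents meaningful Kds. Order them with a spacer and biotin, load streptavidin sensors, and reuse one protein dilution series for all five, with reference subtraction and steady-state fits. If that would take more protein than you have left, order fluorescent versions for 10 to 20 µL polarization assays instead, provided your reader supports them.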